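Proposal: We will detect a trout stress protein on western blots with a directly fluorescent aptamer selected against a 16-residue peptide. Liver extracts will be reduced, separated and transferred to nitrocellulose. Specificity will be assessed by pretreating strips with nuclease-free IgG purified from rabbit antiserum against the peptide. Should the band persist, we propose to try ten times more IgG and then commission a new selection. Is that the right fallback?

Review: Many readers would worry about serum nucleases destroying the probe, but your purified IgG removes that concern. I am more troubled that the fallback treats an unsuccessful block as a matter of quantity. Raising the dose fills more of the sites a blocker already recognises, and does nothing for sites it has no affinity for. Your peptide is long enough for two linear epitopes, and the rabbit may have responded mainly to one. If the aptamer uses the other, the band will survive both doses. That will look like a confirmed failure, and you will pay to replace a working reagent.

An antiserum can leave an aptamer's site open on as few as 14 residues, so an unblocked signal is insufficient evidence of a wrong target. This is known from limited work on tissue staining, and for your blots it is a possibility to check.

First ask whether peptide held by the antibodies can still bind aptamer. Coat protein A beads with your IgG, incubate half with 3 µM peptide for an hour, and wash three times. Give both halves 1 µM aptamer for an hour, wash, elute in 0.15 M NaOH, neutralise, and compare copy numbers by real-time PCR. Next, probe a strip with aptamer premixed with a 50-fold excess of recombinant protein, alongside an unrelated aptamer treated identically. Keep yours if it shows peptide-dependent enrichment and only its band fades. Reserve the new selection for failure of these tests with working controls.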